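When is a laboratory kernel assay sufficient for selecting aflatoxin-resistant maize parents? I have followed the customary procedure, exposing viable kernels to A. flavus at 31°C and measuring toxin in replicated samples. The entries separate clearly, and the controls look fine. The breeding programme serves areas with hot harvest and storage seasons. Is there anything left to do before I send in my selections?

Yes, challenge every finalist at a higher temperature. Resistance is partly a property of the living seed, and it can vanish at 35°C even though aflatoxin still accumulates readily there. Set up otherwise identical, replicated assays concurrently at 31°C and 35°C, tailoring the latter to local records. Choose entries whose highest mean toxin is lowest. If your controls become indistinguishable only when hot, treat that as a possible real failure of resistance. The supporting evidence covers few varieties, so your own retest is the way to learn which entries are affected.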